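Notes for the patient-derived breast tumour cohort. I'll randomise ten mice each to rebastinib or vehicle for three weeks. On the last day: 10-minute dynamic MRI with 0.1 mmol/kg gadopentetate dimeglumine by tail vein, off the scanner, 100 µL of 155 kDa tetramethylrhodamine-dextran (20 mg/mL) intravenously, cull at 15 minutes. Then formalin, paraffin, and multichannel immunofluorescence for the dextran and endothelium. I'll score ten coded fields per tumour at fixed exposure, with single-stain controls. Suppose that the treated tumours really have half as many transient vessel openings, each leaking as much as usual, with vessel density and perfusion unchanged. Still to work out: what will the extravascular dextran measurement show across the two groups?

My readout is labelled dextran retained outside endothelium after 15 minutes. At 155 kDa it crosses intact vessel walls slowly and spreads little in that time, so it should track the number of openings multiplied by the leak from each.

Could leftover gadopentetate interfere? Some will still be circulating, but it gives no fluorescence in these channels and does not resemble the rhodamine epitope. To matter, it would have to change permeability substantially, which is implausible for a small, rapidly cleared chelate at this routine dose. Both groups also receive it.

What would I see with no openings at all? I'd expect intravascular dextran, some autofluorescence and a little steady leakage. The endothelial mask and staining controls help with the first two, but any remaining floor shrinks the contrast. If it were a fifth of the vehicle signal, halving the rest would give 60%. Processing may also wash out some dextran, but proportional loss of this large tracer from identically fixed tissue should preserve the ratio.

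I therefore expect clearly less extravascular dextran with rebastinib, roughly half the vehicle value or somewhat above it. It should appear as fewer perivascular patches of similar size and brightness, around a similar number of vessels.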